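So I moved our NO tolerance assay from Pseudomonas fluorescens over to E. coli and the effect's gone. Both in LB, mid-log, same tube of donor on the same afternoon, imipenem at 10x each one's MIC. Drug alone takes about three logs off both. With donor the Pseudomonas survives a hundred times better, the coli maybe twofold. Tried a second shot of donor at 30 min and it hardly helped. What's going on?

My best bet is that LB is masking the effect in E. coli. Imipenem killing appears to depend on proton motive force. P. fluorescens relies heavily on NO-sensitive respiration for that, whereas E. coli in rich broth probably retains enough through fermentation or other electron acceptors to keep dying. It also clears NO with Hmp and has the relatively NO-tolerant cytochrome bd. Your Pseudomonas result clears the donor stock.

Before adding more donor, grow and treat E. coli in both LB and minimal salts with 0.4% glucose, at matched OD and your original dose. Recheck the MIC and run untreated, donor-only, drug-only and combined arms, reading OD every 15 minutes. Include about 50 µM CCCP as a positive control for protection, checking it doesn't kill alone. Compare depolarisation with DiSC3(5), since oxygen uptake can fall while the membrane stays energised. More depolarisation and protection in glucose would support this explanation.

The other candidate is lower exposure, especially if you run E. coli at 37°C and Pseudomonas at 28 to 30°C, since warmth exhausts the donor sooner. The failed second shot makes duration less likely, but you can check by running both at 30°C.

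If only CCCP protects, try 3 and 10 times your dose, provided donor alone doesn't lower counts, including a spent-donor control. Then try a tenfold lower inoculum or an hmp mutant to reduce NO clearance, or succinate instead of glucose to force reliance on respiration. If it stays stalled and depolarised but still dies, try ampicillin, since carbapenems are better at killing slowly growing cells.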